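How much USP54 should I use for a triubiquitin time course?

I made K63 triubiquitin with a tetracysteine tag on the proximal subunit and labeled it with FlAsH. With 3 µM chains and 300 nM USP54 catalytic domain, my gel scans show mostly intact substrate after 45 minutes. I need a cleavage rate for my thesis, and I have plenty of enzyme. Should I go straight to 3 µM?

Best answer: Change the dye first. FlAsH impairs USP54, so your rate probably reads low, and extra enzyme would only hide that. Desalting may not help, since it is unclear whether free or bound dye is responsible.

Rebuild the chains with a single C-terminal cysteine on the proximal ubiquitin. Label with 1.1 equivalents of TAMRA–maleimide for one hour at room temperature, quench with 5 mM DTT, and remove free dye. Then digest labeled and unlabeled chains under identical conditions and compare them by Coomassie. Only afterward should you tune the enzyme concentration, using the unlabeled chains.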